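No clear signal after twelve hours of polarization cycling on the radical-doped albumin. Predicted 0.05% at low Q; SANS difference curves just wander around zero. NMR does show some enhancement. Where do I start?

Start by checking whether you could have seen 0.05% at all. With N counts split equally between two states, the fractional error on their difference is 2/√N. A three-sigma detection needs about 150 million counts, or 3,300 per second for twelve hours, and more with background. Pool the low-Q bins, or fit one amplitude to the predicted difference shape. An error above about 0.02% means the run is inconclusive.

Next, turn the NMR enhancement into an absolute polarization using the thermal signal, measured at your actual cycling period. Thermal polarization is only about 0.25% at 1 K and 2.5 T, so even tenfold enhancement is small. Rescale the prediction accordingly, remembering that NMR mostly sees bulk protons. If polarization is low, retune the microwave frequencies and power, or lengthen the cycle.

Then compare differences from successive hours. Scatter beyond counting errors means drift, which you can reduce by pairing neighboring cycles in plus, minus, minus, plus order. Also check the trigger alignment and neutron polarization, since the term linear in proton polarization needs a polarized beam.

Before another long run, polarize to a plateau with each sign and measure scattering and transmission. If even transmission doesn't change, suspect the beam polarization or sample alignment. If the static effect is clear, work on cycle timing and counts.

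If those all check out, run a solvent blank with identical cycling and framing, and subtract any modulation it shows. Some multiwire detectors have a frame-locked modulation that spreads from beam leaking past the beamstop and can mask a low-Q signal this small.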